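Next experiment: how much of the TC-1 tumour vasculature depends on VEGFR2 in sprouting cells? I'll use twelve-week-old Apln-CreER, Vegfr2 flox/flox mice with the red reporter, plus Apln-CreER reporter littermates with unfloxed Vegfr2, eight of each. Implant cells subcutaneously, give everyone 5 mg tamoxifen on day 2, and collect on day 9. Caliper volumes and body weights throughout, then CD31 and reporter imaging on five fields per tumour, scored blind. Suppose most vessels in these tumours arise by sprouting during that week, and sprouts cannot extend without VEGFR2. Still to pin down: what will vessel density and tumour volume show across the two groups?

Your comparison isolates the floxed allele well, because both groups carry the driver and receive tamoxifen. Apln is X-linked, so keep the sexes matched, but the main questions are where deletion happens and how complete it is.

Deletion in healthy organs could in principle cause vessel loss and slow tumours by making the mice ill. That would require substantial recombination in established vascular beds. At twelve weeks, most endothelium is quiescent and expresses much less Apln than tumour sprouts do. Some normal capillaries will recombine, but damage sufficient to explain a marked tumour difference within a week is unlikely. Your body weights will flag a large systemic effect, and you can save a few organs at collection if you want to demonstrate selectivity.

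Escape from deletion is more likely to affect the size of the result. A single 5 mg dose acts for several days, covering early vessel ingrowth, but some cells will retain a functional allele and others will switch on Apln too late. These cells can still build vessels. That should soften the difference without abolishing it. Red fluorescence also doesn't prove that both Vegfr2 alleles were deleted, so VEGFR2 staining would help you interpret surviving red vessels.

I expect clearly lower CD31 vessel density and smaller day 9 tumours in the flox/flox mice. Controls should have an extensive, branching red network, while mutants should have fewer, stunted red vessels and a greater share of unlabelled ones. Volumes should start out similar and separate later in the week, as growth becomes limited by blood supply. The mutant tumours should still grow somewhat, using diffusion, existing host vessels and sprouts that escaped deletion. Treat the reduction as a conservative estimate of how much the vasculature depends on VEGFR2 in sprouting cells.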